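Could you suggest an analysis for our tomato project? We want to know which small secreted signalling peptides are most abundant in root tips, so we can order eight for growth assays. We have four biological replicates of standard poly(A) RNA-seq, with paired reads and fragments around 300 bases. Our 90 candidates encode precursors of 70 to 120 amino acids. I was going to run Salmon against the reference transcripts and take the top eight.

Choose your eight by how deeply their coding sequences (CDSs) are covered. With precursors this small, much of a transcript can be untranslated. Some genes have many reads in a long 3′ UTR and few in the CDS, and Salmon credits them all to the transcript. You could therefore order a peptide the root hardly makes.

1. Map to the genome with a splice-aware aligner such as STAR. Compare each candidate's CDS with the alignments, since small genes are often missed or drawn wrongly.

2. Total the aligned bases from start codon to stop codon, counting overlapping mates once. Default exon counts would bring the UTRs back in. Split multimapping reads fractionally and merge paralogues you cannot distinguish.

3. Divide by CDS length to get depth. Use bases because counting every partly overlapping fragment favours tiny CDSs. Don't simply give Salmon isolated CDSs, as yours are about one fragment long.

4. In each replicate, divide each depth by the sum over all coding genes and multiply by a million. Sort by the mean of these CDS-based TPMs.

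5. Keep your Salmon TPMs for comparison, and compute 3′ UTR depth over CDS depth. No accepted threshold exists, so judge against transcripts of similar length in that library. Widespread 3′ excess points to degraded RNA combined with poly(A) selection. A lone outlier points to something specific to that gene, or to faulty annotation or mapping.

6. Open every front-runner and every big mover in a genome browser before ordering. Make sure the mature peptide region has reads. If UTR reads explain a disagreement, trust the CDS order. Evenly covered genes should rank much the same either way.

Evidence for this problem comes from few genes, in animals, and I can't say how common it is in tomato. The correction has not been benchmarked and cannot see translation, processing or peptide turnover, so check by mass spectrometry if you can.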